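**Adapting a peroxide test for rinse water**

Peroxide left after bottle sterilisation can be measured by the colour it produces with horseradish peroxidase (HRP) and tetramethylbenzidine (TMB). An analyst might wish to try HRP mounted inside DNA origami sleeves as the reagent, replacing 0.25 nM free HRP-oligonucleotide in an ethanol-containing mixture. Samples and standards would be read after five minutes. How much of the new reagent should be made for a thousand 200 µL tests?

The natural calculation multiplies the total volume by the old enzyme concentration, giving 50 pmol of sleeves. Its weakness is that a mole of origami, counted by DNA absorbance, need not supply the activity of a mole of free conjugate. Open tubes can be much less active, particularly with TMB in ethanol, and low peroxide levels could then give too little colour to read. Experience is not uniform across laboratories, however. With a different substrate, HRP in well-loaded closed cages can be many times faster than free enzyme. The quantity should therefore rest on a measurement of the sleeves themselves.

Begin with a small preparation. Give open sleeves four capture strands, since this yields about three times the rate obtained with one. In parallel, expose sleeves with no capture strands to the same loading and purification. These reveal enzyme that survives cleanup unattached, and appreciable activity in them calls for purifying the samples again.

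Next, lay out a plate containing that control, reagent blanks, and loaded sleeves from about 0.025 to 10 nM, including 0.25 nM. Add reference wells of 0.25 nM conjugate mixed with untreated captureless sleeves. Use one peroxide concentration throughout, with the TMB, ethanol, salts and pH of the final test.

Measure the starting slopes, remove the blank contribution, and select the region where doubling the sleeves doubles the rate. The relative activity, r, is the slope per nM of sleeves divided by the slope per nM of conjugate. It accounts for both how much enzyme is present and how fast it works.

The test then requires 0.25/r nM sleeves. Were r to be 0.125, this would be 2 nM, or 400 pmol in all. For an order that cannot wait, ten to twenty times the original estimate is a downside guess drawn from a single tube design.

Finally, run the peroxide standards at the calculated sleeve concentration to confirm their five-minute colour. Make 50/r pmol, increased to cover repeat tests and material lost during purification.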